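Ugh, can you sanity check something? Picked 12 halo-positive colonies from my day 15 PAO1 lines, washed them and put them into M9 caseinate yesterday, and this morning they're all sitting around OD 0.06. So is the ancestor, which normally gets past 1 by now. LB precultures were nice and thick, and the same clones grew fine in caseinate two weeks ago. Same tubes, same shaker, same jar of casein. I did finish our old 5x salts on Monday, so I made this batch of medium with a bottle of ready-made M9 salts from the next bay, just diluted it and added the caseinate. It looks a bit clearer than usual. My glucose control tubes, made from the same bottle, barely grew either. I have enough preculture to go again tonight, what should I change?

My bet is missing magnesium. Ready-made M9 salts normally contain only the phosphates, NaCl and NH4Cl, so magnesium and calcium have to be added separately. That would explain the failed glucose controls and the clearer medium, since both ions make caseinate hazier.

For tonight, add MgSO4 to 1 mM and CaCl2 to 0.1 mM (1 mL and 0.1 mL of sterile 1 M stocks per litre). Add them separately to cool, diluted medium while swirling, so they don't precipitate. Then check two things:

- See whether your old salts included iron or trace elements, and match that recipe if so.
- Read the borrowed bottle's label to confirm the strength and that it contains NH4Cl. The diluted medium should be around pH 7.

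You can test this now by adding magnesium and calcium to a few stalled tubes, including a glucose control, and shaking them beside untouched ones. The glucose tube should be visibly growing within four to six hours, while caseinate may lag. If nothing moves, make fresh salts from your old recipe and supplement those for tonight.

I'd also subculture your precultures into fresh LB now, so they aren't a day older than usual, and include the ancestor and glucose controls again. Nothing here suggests a problem with your clones.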